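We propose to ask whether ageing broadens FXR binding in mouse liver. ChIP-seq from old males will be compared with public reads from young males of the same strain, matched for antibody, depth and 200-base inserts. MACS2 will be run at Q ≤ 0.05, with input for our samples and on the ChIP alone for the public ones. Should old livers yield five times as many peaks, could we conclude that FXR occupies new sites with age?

Review: Not on this design, in which the two groups are scored against different kinds of background. A count of detections depends on the expected noise as much as on the signal. If one group's expectation is set too low in places, that group gains detections with no change in biology.

For the young mice, MACS2 will estimate local background from the surrounding 10 kb of ChIP coverage. For the old mice it will use the input. That sounds stricter, yet it can give severalfold more calls, probably because a sparse or uneven input understates the ChIP background. The evidence is narrow and doesn't tell us how often this happens, but the effect can be large enough to supply your entire fivefold difference.

Matched input can add weak peaks, so please treat it as something to be tested. Call the old samples with and without it, holding `--nomodel --extsize 200 -q 0.05` and the genome size constant. Remove blacklisted regions and report both counts. Then take the peaks found only with input, and ask whether they rise above their ChIP flanks and carry the FXR motif more often than matched random regions. Accept them as sites only if they pass. Whatever the outcome, the age comparison needs identical treatment, so start it from no-control calls for both groups, and confirm that established targets such as Nr0b2 remain.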